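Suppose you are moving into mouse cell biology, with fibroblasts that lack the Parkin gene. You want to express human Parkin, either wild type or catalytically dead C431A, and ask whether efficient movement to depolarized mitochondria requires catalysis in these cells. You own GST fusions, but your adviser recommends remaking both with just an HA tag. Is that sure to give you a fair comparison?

Yes, it removes the known distortion. In Parkin-free HeLa cells, GST or Ash carries dead Parkin onto depolarized mitochondria by way of phospho-ubiquitin binding, perhaps through tags sticking together. The mutant then seems not to need ubiquitination feedback. With HA alone or EGFP, it lags behind wild type.

That is established in HeLa, so the size of the gap in your fibroblasts is yours to measure. Make the HA pair, match expression, and treat for 3 hours with 10 μM valinomycin or DMSO. Confirm that wild type moves, then judge the mutant against it.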